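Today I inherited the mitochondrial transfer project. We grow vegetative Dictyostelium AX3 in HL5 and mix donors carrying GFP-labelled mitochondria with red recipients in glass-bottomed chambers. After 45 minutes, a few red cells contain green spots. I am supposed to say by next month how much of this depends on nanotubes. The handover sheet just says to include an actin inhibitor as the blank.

The choice of inhibitor matters more than anything else here. Latrunculin B at 10 µM would give me something like 25 times as many tubes, possibly braced by microtubules, and could push my corrected transfer below zero. Tubes appear in latrunculin A as well. My blank will be 50 µM cytochalasin D.

An empty field proves little when untreated cells have so few tubes, so I need four chambers: vehicle, cytochalasin, 10 µM latrunculin B, and both. Latrunculin will show that I can see tubes, and the mixture will show whether cytochalasin blocks them. With 20 mM cytochalasin and 10 mM latrunculin stocks, I must bring every chamber to 0.35% DMSO.

I will treat for 45 minutes at 22 °C and take live stacks in the drugs, covering at least ten fields per condition on three separate days. Finding no tubes among N cells puts the approximate 95% ceiling at 300/N per 100 cells, so I want about 1,000 cells each.

If suppression holds, I will subtract cytochalasin transfer from vehicle transfer. A drop is not established and could reflect impaired engulfment, so I will label it cytochalasin-sensitive and look for actual crossings.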